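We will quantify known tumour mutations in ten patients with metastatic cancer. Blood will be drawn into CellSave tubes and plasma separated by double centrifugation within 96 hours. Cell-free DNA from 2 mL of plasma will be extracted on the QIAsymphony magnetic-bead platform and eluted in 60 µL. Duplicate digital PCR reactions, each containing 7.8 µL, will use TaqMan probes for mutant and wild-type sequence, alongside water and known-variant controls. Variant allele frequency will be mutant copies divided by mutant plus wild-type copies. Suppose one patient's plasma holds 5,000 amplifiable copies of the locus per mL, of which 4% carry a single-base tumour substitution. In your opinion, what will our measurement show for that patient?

The number that matters is how many mutant molecules reach the reactions. The plasma supplies 10,000 copies, and the duplicates sample 26% of the eluate, giving about 2,600 copies, including 104 mutants, before losses.

Could the beads lose the two alleles unequally? They cannot distinguish a single-base substitution. Tumour fragments tend to be somewhat shorter, but that modest difference should barely shift the ratio among amplifiable fragments. Even at roughly 50% recovery, about 50 mutant copies remain. CellSave preservation and double centrifugation also limit dilution by leukocyte DNA.

You should clearly detect the mutation at about 4%, with sampling variation placing most pooled results between roughly 3% and 5%.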